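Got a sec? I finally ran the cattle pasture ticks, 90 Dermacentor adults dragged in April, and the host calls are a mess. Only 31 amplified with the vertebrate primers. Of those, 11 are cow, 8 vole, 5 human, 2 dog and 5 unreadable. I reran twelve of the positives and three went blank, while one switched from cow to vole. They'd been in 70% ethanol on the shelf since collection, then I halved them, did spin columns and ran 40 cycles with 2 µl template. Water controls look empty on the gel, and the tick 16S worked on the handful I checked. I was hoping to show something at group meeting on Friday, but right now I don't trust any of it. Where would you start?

I'd start with the cow calls. You probably have scarce host DNA mixed with some contamination. The last meal was months ago, so 31 of 90 is unsurprising, but most Dermacentor nymphs feed on small mammals, making vole more believable than cow.

1. Check whether your PCR mix or enzyme contains BSA, which can carry cow DNA, and replace it if so. Pasture dirt is another source, so rinse future ticks in 1% sodium hypochlorite for a minute, then water. Treat human as handling contamination and dog as unconfirmed.
2. Rerun the 31 in triplicate with fresh reagents, away from PCR products, alongside eight water controls and blanks taken through the columns. Sporadic contamination easily misses a few controls. Cow in the water implicates PCR setup, while cow only in column blanks implicates extraction. Accept hosts seen at least twice and absent from blanks.
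3. If dropout persists, target under 150 bp and compare 5 µl template with a 1:5 dilution, which tests for inhibition. Tick 16S is too abundant to rule that out.

Freeze any remaining halves. If calls still wander, try rodent and cattle qPCRs, or amplicon sequencing with a human blocker, which also resolves the mixtures probably behind your unreadable traces.

For Friday, show the counts and reruns as a pilot, with vole as provisional. Label hosts "larval or nymphal meal", since larval host DNA may last into adulthood, so two hosts could both be real. That's uncertain in Dermacentor, so confirm any pair from the remaining half.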